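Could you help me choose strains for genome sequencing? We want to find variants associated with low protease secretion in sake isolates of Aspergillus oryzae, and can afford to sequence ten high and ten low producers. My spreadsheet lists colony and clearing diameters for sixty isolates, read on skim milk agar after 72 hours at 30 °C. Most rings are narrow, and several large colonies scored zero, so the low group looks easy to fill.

The natural move is to sort by ring width and sequence both extremes, but that could give you groups that differ mainly in spreading rate. A. oryzae can grow over its clearing as it forms, so your large colonies with zero scores may secrete plenty. Reading at 48 hours may not rescue them, since little enzyme has built up by then.

Repeat the screen with a cold hold before choosing. Refrigeration essentially halts the mycelium, while protease already released continues to move outward and digest the milk protein.

1. Prepare replicate plates of equal depth and identical nitrogen source. Omit nitrate, which can make weak producers look negative.
2. Inoculate each with about 1,000 conidia and grow for three days at 30 °C.
3. Outline and photograph every colony.
4. Keep all plates at 4 °C for seven days, wrapped against drying. This is the step that lets hidden clearing emerge.
5. On day 10, record colony diameter C, outer clearing diameter H, and halo width (H − C)/2. Read skim milk directly. If you also use casein agar, flood it with 0.4 M trichloroacetic acid just before measuring.

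Try a few isolates first, including the large zeros, because the schedule has little validation. Photographs during the hold should show stationary colony edges, clearing beyond a known producer, and an opaque uninoculated plate. Cut the growth period if colonies leave too little open agar, then fix the timing for all sixty. Any isolate that spreads at 4 °C needs a different assay.

Draw your candidates from the new extremes, and put no weight on small gaps or on a missing halo as proof of no protease. Cold development can favor mobile or cold-active enzymes, so confirm both groups with supernatant assays at the relevant pH and temperature before paying for sequencing. Check them in rice koji too if that is your real interest, because protease regulation differs there.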